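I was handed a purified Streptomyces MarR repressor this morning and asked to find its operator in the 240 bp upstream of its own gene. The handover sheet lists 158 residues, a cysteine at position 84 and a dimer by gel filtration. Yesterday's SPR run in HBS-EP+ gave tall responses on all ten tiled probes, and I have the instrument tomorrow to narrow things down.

Ordinarily I would dilute the protein or add salt or competitor, but none of those breaks a disulfide. In this reductant-free buffer, that lone cysteine could link dimers into heavy multimers that swamp the operator's signal. I will first pre-reduce the protein and rerun with fresh 1 mM DTT in both running and dilution buffers, changing nothing else. If binding narrows to a few probes, oxidation was probably responsible. The precedent is only one protein, so if nothing changes I will examine electrostatics, aggregation and surface binding.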